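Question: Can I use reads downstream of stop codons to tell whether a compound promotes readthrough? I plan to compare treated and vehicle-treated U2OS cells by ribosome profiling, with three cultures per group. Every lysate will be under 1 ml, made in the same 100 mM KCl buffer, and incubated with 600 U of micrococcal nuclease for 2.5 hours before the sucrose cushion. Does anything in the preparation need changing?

No change is needed. Downstream counts become misleading when micrococcal nuclease is used sparingly in high salt. At 350 mM, such a digest can leave a fifth or more of mRNA reads in 3′UTRs, enough to bury readthrough whatever those fragments are. Experience differs from lab to lab, and anyone digesting that lightly should test their own preparation. Your 600 U, 2.5-hour incubation is a thorough digest, run at low salt, and thorough digestion is the standard choice for this question.

Carry out the ordinary analysis.

1. Process treated and vehicle cultures side by side, using the buffer, dose and time you have specified. Collect ribosomes the same way from all six.
2. Prepare and sequence the libraries. Trim adapters, remove ribosomal RNA reads and align the rest.
3. For each transcript, define the extension from the annotated stop codon to the next in-frame stop. Exclude extensions that overlap coding sequence in another isoform or gene.
4. Mask the regions around start and stop codons, where initiation and termination peaks would distort the averages. Drop transcripts with too little coding coverage to give a stable ratio.
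5. Calculate reads per nucleotide in the extension and divide by reads per nucleotide in the coding sequence. This is the readthrough estimate for that transcript.
6. Compare the estimates between groups, using the separate cultures as replicates and correcting for the number of transcripts tested.
7. Inspect coverage for the leading candidates. Readthrough should give signal that continues past the first stop and falls after the next in-frame one. Leave detailed frame assignment out of this analysis, because this enzyme gives imprecise footprint ends.

Keep your preparation as written, and report as candidates the transcripts that show both a reproducible increase and the expected coverage pattern.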